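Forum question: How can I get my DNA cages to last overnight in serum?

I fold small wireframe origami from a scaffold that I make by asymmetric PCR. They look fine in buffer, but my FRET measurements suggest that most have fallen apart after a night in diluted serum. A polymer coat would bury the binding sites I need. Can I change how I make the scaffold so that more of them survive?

Best answer: Most people would add as much α-thio-dNTP as the PCR tolerates, since the resulting phosphorothioate linkages resist nucleases. However, folding gives out well before synthesis does. It is impaired at 35% substitution, and at 50% you can still recover plenty of scaffold that misfolds and degrades readily. Extra staples are unlikely to help.

Aim for 15–20%, starting with 20%. For each of the four bases, mix 160 µM normal dNTP with 40 µM α-thio-dNTP. Run your usual asymmetric PCR with a high-fidelity Taq blend, gel-purify the strand and anneal normally. Compare the particles with unmodified ones by gel and microscopy, and reduce the share if you see more loose scaffold.

In serum, follow donor intensity with an acceptor (I_DA) and without one (I_D), then finish with DNase. With E = 1 − I_DA/I_D, the intact fraction is (E − E_digested)/(E_initial − E_digested).

Expect roughly twice as many survivors at ten hours. The optimum rests on one geometry, so try 0, 10, 15, 20 and 35% in a single serum lot, judging by folding and survival.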